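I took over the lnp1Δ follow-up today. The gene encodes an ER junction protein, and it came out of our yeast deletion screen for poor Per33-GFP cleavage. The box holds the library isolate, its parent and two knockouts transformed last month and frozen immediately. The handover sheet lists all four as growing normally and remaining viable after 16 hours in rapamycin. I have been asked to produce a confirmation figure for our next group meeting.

My first question is whether the cells will be alive at harvest. I would doubt it if the only evidence were a library strain looking healthier than its missing gene should allow, since suppressors can conceal a sick null. Here the new knockouts survive too, so I can use the ordinary overnight assay.

I will treat replicate log-phase cultures with 200 ng/mL rapamycin and blot samples from zero and 16 hours. The figure will show free GFP as a fraction of free plus fused GFP, scaled to the treated parent.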